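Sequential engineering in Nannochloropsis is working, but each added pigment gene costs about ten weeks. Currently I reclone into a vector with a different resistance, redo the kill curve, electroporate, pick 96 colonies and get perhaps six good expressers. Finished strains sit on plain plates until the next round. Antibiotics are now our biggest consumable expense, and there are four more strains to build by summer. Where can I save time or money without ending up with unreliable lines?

The biggest saving is to stop adding genes one per round.

1. Build each strain's remaining genes into one construct with one marker, using Golden Gate and varied promoters and terminators. Build all four strains in parallel, from a shared parent where possible.
2. Link the hardest gene to the marker through a 2A peptide to enrich for expressers. Keep picking 96 until the hit rate improves.
3. Replace full kill curves with a parental control plate at the established dose, unless salinity or drug lot changes.
4. Reserve antibiotics for selection and one restreak, using small plates. Zeocin works at just a few µg/ml.

Plain maintenance plates are fine, but cryopreserve verified strains and recheck pigments before reuse. If large constructs fragment, cotransform two smaller ones and confirm every cassette by PCR.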